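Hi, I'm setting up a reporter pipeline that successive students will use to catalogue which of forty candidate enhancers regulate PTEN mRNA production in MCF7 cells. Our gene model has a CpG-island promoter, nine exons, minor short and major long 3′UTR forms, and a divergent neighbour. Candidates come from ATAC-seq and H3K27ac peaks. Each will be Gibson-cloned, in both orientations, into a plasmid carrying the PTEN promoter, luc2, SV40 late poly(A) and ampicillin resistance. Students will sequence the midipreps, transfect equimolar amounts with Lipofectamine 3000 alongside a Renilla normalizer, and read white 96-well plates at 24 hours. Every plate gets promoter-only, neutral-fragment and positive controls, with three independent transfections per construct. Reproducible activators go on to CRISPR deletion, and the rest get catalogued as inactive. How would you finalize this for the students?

The catalogue depends on whether a candidate that works at PTEN would also work on this plasmid. Promoter compatibility is largely covered by using PTEN's own promoter. Equimolar DNA, Renilla and the neutral fragment reasonably address delivery and insert size, while both orientations and subsequent deletion should expose most misleading activators. Negatives, however, receive no second examination.

That matters because the reporter replaces PTEN's 3′ end. Making mRNA requires cleavage and polyadenylation as well as initiation, and factors recruited at enhancers and promoters can influence that processing. The SV40 late signal is already highly efficient, whereas the scarcity of PTEN's short isoform suggests, without proving, that its proximal site is weak. An enhancer that improves cleavage there could change native output while leaving luciferase almost unchanged, because SV40 leaves little room for improvement. Dividing by the promoter-only control cannot recover an effect that the backbone prevents, and a conventional positive control would still pass.

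Including the entire long 3′UTR would complicate matters by adding stability and translation effects. A compact fragment containing the proximal signal and its flanking elements is a cleaner test. Greater activation with that fragment than with SV40 would suggest a processing effect, which deletion followed by isoform-specific RNA measurement could check.

The plasmid also lacks native chromatin, genomic distance and the intact divergent neighbour. These omissions are acceptable in a screen, but they limit what a negative means, especially to later students who inherit only the label.

The pipeline should therefore be finalized with two changes. First, screen candidates in a parallel backbone carrying PTEN's proximal poly(A) region in place of SV40, with its own matched controls, and advance activators from either version. Second, record the remainder as having no activation detected in these reporters. It is fairly likely that SV40 would conceal a processing enhancer, although whether any of these forty acts that way is uncertain.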